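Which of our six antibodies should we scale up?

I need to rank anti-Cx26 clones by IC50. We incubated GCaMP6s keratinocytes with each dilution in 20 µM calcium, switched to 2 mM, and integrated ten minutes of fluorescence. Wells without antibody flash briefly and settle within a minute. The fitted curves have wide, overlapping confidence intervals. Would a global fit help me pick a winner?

Best answer: Repeat the measurement before ranking. Your controls lack the broad wave, normally peaking around 2–3 minutes, that provides much of the area. Preincubation at 20 µM can suppress it despite favoring channel opening, and refitting cannot recover that sensitivity. Give fresh cultures 15 minutes at 60 µM, then verify that the switch really reaches 2 mM. The threshold is uncertain, so also try neighboring starting concentrations with and without 100 µM flufenamic acid. Once unblocked wells show both phases and stand well clear of blocked ones, rerun the dilutions and compare apparent IC50s.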